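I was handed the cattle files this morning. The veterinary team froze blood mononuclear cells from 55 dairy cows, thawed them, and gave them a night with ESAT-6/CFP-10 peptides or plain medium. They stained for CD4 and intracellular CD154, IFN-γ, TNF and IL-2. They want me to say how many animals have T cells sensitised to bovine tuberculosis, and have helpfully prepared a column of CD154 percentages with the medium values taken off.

I should classify these cows on cytokine production and set that column aside. In human cells cultured overnight, CD154 can greatly overcount sensitisation, because noise from its high background and non-specific activation both outlast subtraction. I can't assume cows are exempt.

I'll inspect each marker's raw medium level, then count CD4 cells with any of IFN-γ, TNF or IL-2. For each cow, I'll compare positive and negative counts between wells by one-sided Fisher's exact test, applying Benjamini–Hochberg correction across the herd. A responder needs an adjusted value no higher than 0.01 plus a frequency at least threefold its background. I accept that weak responders will slip through. Only animals that pass get phenotyped, and CD154-only cells get reported apart, with their specificity left open.

The human evidence is slight and inconsistent across labs, and it may not transfer to cattle. I'll ask for comparable cows with positive and negative interferon-gamma release tests, have their cells treated identically, and see which readout separates them.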